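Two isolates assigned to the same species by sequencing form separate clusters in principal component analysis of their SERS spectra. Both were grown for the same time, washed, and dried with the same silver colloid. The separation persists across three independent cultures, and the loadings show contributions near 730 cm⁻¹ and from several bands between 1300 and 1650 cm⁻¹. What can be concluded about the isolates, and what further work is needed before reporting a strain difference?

The isolates differ reproducibly under these conditions, but that does not yet establish an intrinsic strain difference. The band near 730 cm⁻¹ usually reflects adenine or hypoxanthine, and purines also contribute between 1300 and 1650 cm⁻¹. Washed cells release these compounds as they starve, so the likeliest explanation is a difference in purine release. That could be genetic, or simply physiological, since equal growth time does not guarantee equal growth phase.

First, measure growth curves and compare both isolates in early exponential, late exponential and stationary phase. Match cell density after washing, fix the interval before adding silver, and check viability. Measure the cell-free supernatants alongside purine standards and a medium blank to see whether released compounds explain the loadings. If the species makes pigments, check those too, as phenazines and carotenoids contribute in the upper region. For P. aeruginosa, run a pyocyanin standard whatever the broth colour, because drying appears to release pigment held inside washed cells, which can dominate in late exponential phase.

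Then repeat with about six independent cultures each, across several days and two colloid batches, in random order. Normalise the spectra, treat each culture as one replicate, and test classification on entire days held out from training.

If separation survives, report a reproducible difference in SERS phenotype. Calling the isolates distinct strains needs genome comparison or suitable typing, and naming the metabolites responsible is best supported by LC-MS. If separation disappears with matched growth phase, report it as a growth-related effect.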